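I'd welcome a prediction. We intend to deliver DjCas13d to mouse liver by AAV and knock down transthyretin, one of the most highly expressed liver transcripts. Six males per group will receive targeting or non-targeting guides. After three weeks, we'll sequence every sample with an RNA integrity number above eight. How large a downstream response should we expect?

Possibly a larger one than transthyretin loss really causes, because your only sign of unwanted activity is one particular kind of damage. Whenever detection takes something beyond the activity itself, some true positives go unseen. Immunologists who screen T cells by whether they multiply against a tumour discard some that kill it, perhaps because division needs extra stimulation.

Your integrity number needs substantial ribosomal RNA breakdown before it falls. In transfected cells, abundant targets can make DjCas13d cut bystanders and push hundreds of genes up or down with no such breakdown. Non-targeting guides leave the enzyme inactive, so you would credit all those changes to transthyretin. Reports from different groups disagree, and the problem needs testing in liver.

For so abundant a target, I would favour hfCas13d over a slightly stronger knockdown. In culture it usually depletes about as well and alters far fewer genes. Pilot both enzymes with the same spacer and an untargeted reporter, looking for reporter loss relative to each enzyme's non-targeting control. At similar knockdown, distrust changes seen only with DjCas13d, and confirm important hits with an siRNA.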